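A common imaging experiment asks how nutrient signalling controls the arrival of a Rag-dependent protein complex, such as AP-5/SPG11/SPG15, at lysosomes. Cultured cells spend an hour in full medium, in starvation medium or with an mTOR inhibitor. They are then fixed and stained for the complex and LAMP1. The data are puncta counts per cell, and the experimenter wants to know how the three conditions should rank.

Puncta reflect access to lysosomal docking machinery, which mTORC1 also uses. Counts can therefore depend on mTORC1's location as well as its activity. Starvation silences and releases it, whereas inhibitors silence and trap it. If trapped mTORC1 excludes other proteins, the ranking becomes starved > fed > inhibited. AP-5/SPG11/SPG15 follows this order within an hour in HeLa cells, although exclusion remains a hypothesis.

So derive each prediction from where mTORC1 ends up, and confirm that location by staining. Calculate mean treated puncta divided by mean vehicle puncta, including empty cells. Expect above one for starvation and below one for inhibitors.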